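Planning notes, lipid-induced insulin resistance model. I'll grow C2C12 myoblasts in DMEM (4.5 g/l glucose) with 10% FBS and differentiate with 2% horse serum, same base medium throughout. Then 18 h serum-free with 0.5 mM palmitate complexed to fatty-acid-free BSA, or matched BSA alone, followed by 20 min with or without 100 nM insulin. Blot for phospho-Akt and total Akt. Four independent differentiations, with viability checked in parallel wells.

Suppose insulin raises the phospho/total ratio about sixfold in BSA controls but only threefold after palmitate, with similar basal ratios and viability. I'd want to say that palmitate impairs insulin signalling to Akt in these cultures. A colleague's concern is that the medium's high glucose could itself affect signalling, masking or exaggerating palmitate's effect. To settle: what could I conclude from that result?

Your colleague is right that 4.5 g/l glucose, about 25 mM, does more than feed the cells. It can dampen insulin responses and favour fatty acid storage over oxidation. However, both arms have the same glucose throughout, so it cannot by itself create the difference between them. To mask the effect, it would have to leave the controls with little response to lose, and yours respond sixfold. It could alter how large palmitate's effect is, but that would still be an effect of palmitate in these cultures.

The BSA is not entirely inert either. Fatty-acid-free albumin can draw lipid from cells, and it sets the unbound palmitate concentration. Matched BSA is nevertheless the appropriate comparison, and a strong control response with similar basal ratios gives little reason to attribute a twofold difference to the carrier. Include any ethanol or alkali used to dissolve the palmitate in that match, and report the palmitate-to-BSA ratio.

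Finally, 18 hours of palmitate without serum can injure myotubes. Halving the response through cell death would require substantial damage, which your similar viability argues against. Serum withdrawal is shared, and normalizing to total Akt accounts for modest differences in recovered material. Because the basal ratios are similar, the smaller fold change also reflects a real fall in stimulated phosphorylation.

You could conclude that 18 hours of 0.5 mM palmitate impairs insulin signalling to Akt in these C2C12 myotubes, roughly halving the phospho/total ratio reached after 20 minutes with 100 nM insulin. State the glucose concentration and the phosphorylation site. You would need a low-glucose comparison only if you wanted to claim that the effect is the same size at physiological glucose.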